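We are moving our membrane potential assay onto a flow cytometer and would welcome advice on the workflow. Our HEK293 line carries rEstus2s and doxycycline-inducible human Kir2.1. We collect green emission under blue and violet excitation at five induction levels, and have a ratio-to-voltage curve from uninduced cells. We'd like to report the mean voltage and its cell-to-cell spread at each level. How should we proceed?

Start by making the readout independent of induction. Kir2.1 changes rEstus2s itself, trimming its response by roughly a quarter, depending on expression, and shifting its midpoint positive. Excitation ratios are distorted too. With the uninduced curve, your means would be biased, and differences in channel abundance could masquerade as voltage spread.

1. Introduce A79W into the sensor's S1 helix. It nearly abolishes the loss in rEstus2s, and its slight slowing hardly matters for resting potentials.
2. On a microscope, clamp uninduced and induced cells from −120 to +80 mV. Compare ratios, amplitudes and midpoints, and plot response against current density at −120 mV.
3. If responses still fall at high expression, test nonconducting Kir2.1-V302M. Persistent suppression points to the channel protein rather than clamp error.
4. Calibrate at each induction level, and cross-reference microscope and cytometer ratios using shared samples. Pool curves only if they overlap.

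Evidence for this protection comes from limited overexpression work, so include your strongest induction in the check before interpreting histogram widths as voltage differences.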